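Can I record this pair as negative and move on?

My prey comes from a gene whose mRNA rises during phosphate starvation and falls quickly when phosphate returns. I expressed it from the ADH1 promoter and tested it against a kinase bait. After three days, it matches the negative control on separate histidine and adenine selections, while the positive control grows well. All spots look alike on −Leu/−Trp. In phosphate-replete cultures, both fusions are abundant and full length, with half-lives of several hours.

Yes, record it as no interaction detected with these constructs.

The time to distrust such a result is when feeding sends one of the proteins to the proteasome within minutes. Cells on nutrient agar then hold too little of it to activate a reporter, even if it binds well. In that case, you would retest with MG-132 in the plates, adding SDS to help it enter.

What drops quickly in your system is the native transcript. Your prey is made from a different promoter, and both fusion proteins survive for hours with phosphate present. They were available to interact, so inhibiting the proteasome would add stress without addressing any problem you have.

Your controls support the usual reading. The positive shows that the bait and reporters function, the even −Leu/−Trp growth argues against toxicity, and the separate selections gave a weak signal a fair chance. As with any two-hybrid negative, fusion geometry could still prevent a signal. Swap the tags if this candidate matters especially, and otherwise go on to the next one.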